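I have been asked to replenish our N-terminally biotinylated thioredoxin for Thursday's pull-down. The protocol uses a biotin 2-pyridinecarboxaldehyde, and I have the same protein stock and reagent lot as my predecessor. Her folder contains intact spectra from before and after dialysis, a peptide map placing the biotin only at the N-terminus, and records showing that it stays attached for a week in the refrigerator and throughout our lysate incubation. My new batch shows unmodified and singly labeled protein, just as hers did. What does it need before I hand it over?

I should confirm the yield after dialysis, dividing the singly labeled intensity by the summed intensity of all forms, and release the batch if it matches hers. With an untested protein or reagent, one added mass would not establish the site, because these aldehydes can form lasting adducts elsewhere and the intended label can fall off. I would then screen several reagents. But those properties belong to the protein–reagent pair, and this exact pair, payload included, has been mapped and followed under our conditions. Routine batch checking is enough for Thursday.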